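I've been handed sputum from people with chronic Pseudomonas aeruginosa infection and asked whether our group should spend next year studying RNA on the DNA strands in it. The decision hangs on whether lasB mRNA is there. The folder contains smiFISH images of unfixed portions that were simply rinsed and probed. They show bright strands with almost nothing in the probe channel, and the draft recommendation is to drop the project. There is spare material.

I can't recommend stopping on these images. DNA hides the RNA complexed with it, so I'd expect dark strands either way. I need to loosen them first with RNase-free DNase I, giving matched portions 0, 0.02, 0.05 or 0.1 mg/mL for half an hour at 37°C before rinsing and probing. Much more could dissolve the sputum. I'll look for the gentlest dose showing signal on continuous strands, above an equally digested scrambled-probe control, then use it throughout. Evidence in sputum is thin, so my recommendation waits for that titration.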